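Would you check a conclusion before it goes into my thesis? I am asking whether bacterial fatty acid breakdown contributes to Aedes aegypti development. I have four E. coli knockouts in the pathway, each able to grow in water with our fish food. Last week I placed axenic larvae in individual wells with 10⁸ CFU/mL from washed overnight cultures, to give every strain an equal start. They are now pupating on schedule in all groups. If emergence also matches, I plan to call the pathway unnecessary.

Calling the pathway unnecessary now could turn a real contribution into a false negative. Your larvae received a large supply of digestible cells grown in rich medium, and that supply probably compensates for what the mutants cannot do on fish food. At this dose, even a defect that would cost around half the adults can be invisible. You need larvae to depend on bacteria that grew in the well, which means starting near 10³ CFU/mL.

Begin with a wild-type pilot at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Add axenic wells and, if one is available, a mutant known to support larvae poorly. Use 10³ unless reliable development requires more.

Next, wash your overnight cultures and make serial dilutions in sterile water. Multiply the target density by the final volume and divide by the stock density to get the volume to add. A 10⁹ CFU/mL suspension diluted 10,000-fold gives 10⁵, and 300 µL of that in a final 30 mL gives 10³. Confirm this on plates.

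Rear larvae with wild type and all four knockouts at the chosen dose, feeding every well equally. Keep a parallel set at 10⁸ to see whether it rescues any defect.

To address your concern about an equal start, measure CFU in the water on several days and in washed larvae, fourth instars included. Colonization by such mutants can vary between systems.

Score adulthood, arrest, pupal death and time to emergence across independent experiments. Model adulthood as binomial, with a random effect for experiment.

Fewer adults despite normal bacterial counts would suggest a metabolic role, to be confirmed by restoring the gene. Fewer adults with low counts would be inconclusive, so move to intermediate doses in that case.

In the thesis, note that the evidence for this dose effect is limited, the feeding explanation is unproven, and the best starting density is unknown.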